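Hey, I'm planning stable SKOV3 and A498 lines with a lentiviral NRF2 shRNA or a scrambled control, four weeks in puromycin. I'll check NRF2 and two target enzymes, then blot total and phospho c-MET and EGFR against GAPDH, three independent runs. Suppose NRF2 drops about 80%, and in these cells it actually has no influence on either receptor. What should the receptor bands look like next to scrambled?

An 80% knockdown should lower your two target enzymes, but if NRF2 has no influence on either receptor, that won't carry through to their abundance or phosphorylation. Both sets of cells go through lentiviral transduction and four weeks of puromycin, so those effects should largely cancel.

A single hairpin can also repress partly complementary transcripts, which scrambled wouldn't control for. To change these blots, though, it would have to hit MET, EGFR or one of their regulators hard enough to show on a western. Most such effects are modest, and nothing here suggests your sequence targets those pathways. It would be worth pursuing if a band reproducibly shifted, but it isn't a reason to predict a shift.

So in both SKOV3 and A498, expect total c-MET, total EGFR and their phospho bands to look about the same as scrambled. After GAPDH normalisation, knockdown-to-control ratios should scatter around 1 across your three runs, with unchanged phospho-to-total ratios.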